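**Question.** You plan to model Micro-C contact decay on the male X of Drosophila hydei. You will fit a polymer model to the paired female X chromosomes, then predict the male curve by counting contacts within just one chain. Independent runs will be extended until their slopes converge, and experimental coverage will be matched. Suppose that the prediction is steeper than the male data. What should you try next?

**Model answer.** Insufficient simulation time is the obvious suspect, but the convergence requirement addresses it.

The weak step is treating a part that has been ignored as though it had been taken away. An ignored part still exerts forces, so the rest of the system never relaxes into the state it would adopt alone.

The counted chain is still tied to its homolog, and omitting their mutual contacts preferentially removes long-range signal. It would be tempting to adjust chromatin activity until the curve fitted, but that could exaggerate dosage compensation's role. In a melanogaster model, actually releasing the homolog yields shallower decay with unchanged states, probably because the lone chain flexes more and redistributes its contacts. For another species and assay, this is a hypothesis to check.

The next step is therefore to vary pairing alone, which matching coverage does not do. Start the two copies apart, remove all tethers, and retain the same state labels, bending rigidity, contact energy and density. Rerun the dynamics for a few hundred trajectories. Keep the contact radius fitted to the female Micro-C, and compare slopes over the same linear range, trying 50–375 kb first. Finally, stratify model and data by chromatin state. If lost pairing contributes, inactive regions should flatten too, and only the remaining discrepancy should prompt changes to activity.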